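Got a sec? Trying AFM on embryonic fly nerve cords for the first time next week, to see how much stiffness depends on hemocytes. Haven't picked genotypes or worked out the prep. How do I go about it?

I'd compare live, dissected cords from controls and embryos lacking hemocytes, and spend the first session practicing on wild types. Avoid blocking migration with RacN17 for this: the trapped cells keep depositing collagen IV in the head, and the gut can herniate and deform the cord, so stiffness could also reflect damage.

1. Set up srp[AS], a serpent allele that prevents hemocyte formation, over a fluorescent balancer now, with siblings as controls. Stain a parallel collection to confirm that hemocytes are absent, including from the head. Removal also stops their corpse clearance, so collagen IV RNAi is a good follow-up for testing matrix specifically.
2. Pick one stage, such as early 16, before cuticle hinders sticking. Stage by timed collections and gut shape, since condensation will be affected.
3. Dechorionate, remove the vitelline membrane by hand, and fillet under saline on poly-L-lysine glass, ventral side down. Lift off the gut without scraping the cord, and measure unfixed within about 30 minutes.
4. Start with a calibrated 0.03 to 0.1 N/m cantilever carrying a 5 to 10 µm bead. Approach at 2 to 5 µm/s and indent 0.5 to 1 µm, since shallow indents emphasize the sheath.
5. Take several curves at matched midline positions and fit a Hertz model over a fixed depth. Aim for about ten embryos per genotype, alternating genotypes and treating each embryo as one replicate.

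Poor attachment is the main trap in the prep, because a loose cord reads as soft. Discard any that move under the probe. If fillets won't hold, try isolated cords on Cell-Tak.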